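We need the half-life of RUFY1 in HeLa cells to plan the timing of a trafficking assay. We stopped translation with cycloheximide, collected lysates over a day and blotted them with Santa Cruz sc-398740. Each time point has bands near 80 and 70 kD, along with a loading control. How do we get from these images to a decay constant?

Fit only the 80 kD band, and report the half-life of long-isoform RUFY1. This antibody's 70 kD band matches the short isoform's size but survives RUFY1 knockdown in HeLa, so it is non-specific.

With first-order decay, the upper band follows A × exp(−kt). Summing adds an unrelated signal, N, which flattens the curve if it is stable and lengthens the apparent half-life. Plot the natural log of the background-subtracted, loading-normalized upper signal against time. The slope is −k, and half-life = ln(2)/k.

Evidence for this band assignment is limited, so confirm it with a knockdown lane.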